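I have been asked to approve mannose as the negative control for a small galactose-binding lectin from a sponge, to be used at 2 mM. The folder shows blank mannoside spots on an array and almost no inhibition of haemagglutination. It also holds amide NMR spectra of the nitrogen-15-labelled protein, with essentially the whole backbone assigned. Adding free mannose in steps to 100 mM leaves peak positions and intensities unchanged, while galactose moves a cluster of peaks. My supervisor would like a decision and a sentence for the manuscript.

The mannose in the NMR tube was free in solution, and the spectra watched the whole protein. That is the detail that decides this job.

I would hesitate if I had only the array and the agglutination plate. A separate pocket that buries the anomeric hydroxyl rejects tethered sugar and can fill without releasing red cells, so both tests can miss real binding. But that pocket would have been open to mannose in the tube, and filling it should have disturbed nearby amides. The direct evidence is already here, and I have no reason to book the calorimeter. I can do an ordinary review and sign off.

First, I will confirm that the spectra were recorded at about the pH, salt concentration and temperature of the planned experiments. The galactose response already shows that the protein was active and that binding is visible in these spectra.

Second, I will tabulate each residue's shift between zero and 100 mM mannose and plot it on the same scale as the galactose shifts. I will mark the measurement uncertainty so readers can see the detection limit. I won't fit a dissociation constant to a flat line.

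Third, I will relate the tested range to our working concentration using occupancy = [sugar]/(Kd + [sugar]). A site with a Kd of 100 mM would have been half full at the end of the titration and should have shown up. Even that site would be only about 2% occupied at 2 mM, which leaves a comfortable margin.

Finally, I will specify that mannose and galactose be used at equal concentrations in the same buffer, alongside the usual buffer-only sample.

I am approving mannose. The manuscript can say, "No binding of free mannose was detected by NMR at concentrations up to 100 mM."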